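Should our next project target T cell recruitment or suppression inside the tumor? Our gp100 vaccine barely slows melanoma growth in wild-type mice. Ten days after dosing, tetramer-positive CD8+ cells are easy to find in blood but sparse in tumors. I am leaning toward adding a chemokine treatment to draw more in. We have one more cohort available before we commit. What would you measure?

First find out whether the cells have already arrived. Soon after vaccination against a self antigen, tumor T cells may bind tetramer too poorly to register, although a large peptide dose still coaxes out some IFN-γ. What looks like failed recruitment could be local impairment.

Bleed and perfuse your remaining cohort, then divide each sample. Use one portion for direct tetramer staining. Culture the other with 1 µg/mL peptide, add brefeldin A at one hour, and stain for IFN-γ at five. Retain CD3-dim and CD8-dim cells. After removing background, compute tetramer percentage over IFN-γ percentage.

If that is around one in blood but lower in tumor, you have probably underestimated infiltration. Do not flip the ratio and conclude that the cells are healthy. Compare them with splenic responders for IFN-γ per cell, TNF-α, CD107a, and sensitivity across tenfold peptide dilutions, scaled to a saturating top dose.

Plentiful but weak responders favor the suppression project. Scarcity in both assays keeps recruitment plausible, although both can miss cells. The undercount is not established across models, so don't borrow a correction factor.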